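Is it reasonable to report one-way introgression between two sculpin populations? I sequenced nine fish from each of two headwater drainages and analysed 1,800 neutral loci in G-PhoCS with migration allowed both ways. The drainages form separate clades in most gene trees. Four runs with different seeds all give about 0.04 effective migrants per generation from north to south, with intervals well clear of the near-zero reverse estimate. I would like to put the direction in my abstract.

Yes, go ahead. The time to worry about direction in G-PhoCS is when either estimate rises above roughly one migrant per generation. Separate runs may then disagree over how much migration occurred and which population received it, probably because the two have become almost indistinguishable genetically.

Your larger estimate is 0.04, about twenty-five times below that approximate boundary. The separate clades also show that these fish are far from freely mixing, so northern lineages can be recognised in the south. With four runs in agreement, you can read the posterior in the normal way.

In your methods, state the conversion: Nm(north to south) equals the mutation-scaled migration rate in that direction multiplied by the southern population's θ, divided by four. Give both directions with their 95% credible intervals, and include each run's values alongside your usual convergence diagnostics.

For the abstract, "Gene flow was low and predominantly from north to south" would be suitable. I would use "predominantly" because an estimate near zero still allows a trace of movement northward.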